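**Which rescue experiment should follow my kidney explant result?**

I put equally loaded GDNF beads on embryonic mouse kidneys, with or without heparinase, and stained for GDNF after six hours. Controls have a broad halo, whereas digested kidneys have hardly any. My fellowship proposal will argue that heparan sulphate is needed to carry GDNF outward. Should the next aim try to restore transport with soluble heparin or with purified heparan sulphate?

A proposal written from that image could set out to rescue transport that never failed. Digested tissue may deplete the bead, so protein could spread well at first and be almost gone by fixation. Equal loading does not rule this out.

Settle that before choosing a reagent. Above all, fix both groups side by side at one, two, four and six hours, and **measure the bead itself in every kidney**, using a thin ring just inside its surface. If that ring is clipped, collect another, briefer exposure with the same settings throughout.

Next, read the tissue in 10 µm annuli to around 200 µm. Remove the appropriate blank-bead background from both readings, and divide by a single reference, such as the average innermost annulus of one-hour controls.

Get the area under each profile. Let residuals decide between an exponential, which is straight on semilog axes, and log I = a + b log d, where I is intensity and d is distance from the bead in micrometres. The slope b gives the decay.

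Now run a two-way ANOVA on bead intensity, with digestion and time as factors, and inspect the confidence intervals. See whether the intercepts tell the same story, though these tissue-derived values are no substitute for bead data.

Only then compare areas and slopes, at times with matching beads. Report later depletion without trying to divide it out, as the last bead reading misses earlier delivery. A depleted endpoint by itself cannot separate source from tissue. Reserve "steady state" for groups whose successive profiles coincide.

If spread is poor while beads match, a transport rescue is reasonable. If it starts strong and fades with the bead, aim at retention or stability, allowing that depletion may explain only some of the loss. The evidence here is narrow and concerns Fgf8 in forebrain, so your own series must decide for GDNF.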